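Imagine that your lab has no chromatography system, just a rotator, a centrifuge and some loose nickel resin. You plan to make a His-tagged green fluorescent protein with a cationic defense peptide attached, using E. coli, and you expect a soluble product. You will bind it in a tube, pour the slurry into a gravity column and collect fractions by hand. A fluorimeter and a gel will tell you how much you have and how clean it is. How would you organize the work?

Most of you would spin the lysate right away and tip the supernatant onto the resin. After all, the protein is soluble and it has a tag. But with a cationic peptide attached, that does not ensure binding. Much of your protein can drain away, and what you elute can be mostly E. coli proteins. You are using the same nickel chemistry as a pumped column, so expect the same trouble.

Here is what to do. First, break the cells in 40 mM Tris pH 8.0 and 500 mM NaCl, with protease inhibitors that contain no EDTA.

Second, and this is the step to remember, stay away from the centrifuge. Add 2 mL of 2% sarkosyl to 18 mL of lysate, making 0.2%, and rotate it slowly at room temperature for 15–18 hours. You may be tempted by the cold room or a quick hour, but neither is an established substitute.

Third, clarify, mix with the resin, pour the column and wash. Fourth, raise the imidazole to 500 mM with 0.2% sarkosyl present. By hand, you can approximate the gradient with steps. Capture and yield improve, and with GFP fusions purity roughly doubles or better.

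Why does it work? Perhaps the detergent loosens the protein so that the tag can reach the nickel. Perhaps it frees the protein from aggregates, membrane scraps or nucleic acids. Those are hypotheses, and how much the long wait itself contributes is also open.

Fifth, dialyze into 166 mM sodium bicarbonate pH 8.0, with 333 mM NaCl if you wish. That clears detectable sarkosyl from β-galactosidase, but don't assume it does as well for a cationic fusion. Finally, assay the peptide's activity, because a green tube only tells you about GFP.

So plan for two days, and put the sarkosyl in before you spin.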